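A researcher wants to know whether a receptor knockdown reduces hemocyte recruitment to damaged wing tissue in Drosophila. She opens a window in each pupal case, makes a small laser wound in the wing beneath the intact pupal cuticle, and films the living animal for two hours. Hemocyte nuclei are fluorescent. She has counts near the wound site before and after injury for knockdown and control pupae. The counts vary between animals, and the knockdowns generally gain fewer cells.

A hemocyte count arises from the cells present in the animal and the fraction of them that survive preparation. Suppose that a site holds L loosely attached cells and T tightly attached cells, and that preparation retains fractions a and b of them. With reliable detection, the expected count is

N = aL + bT.

On the outside of a dissected imaginal disc, washing sets a and b. Without washes, both are near one, and variation in L can swamp a difference in T. Violent washing drives both toward zero. Roughly three or four gentle 10-minute washes can make a small while b stays substantial, so unequal retention reveals recruitment. The tighter grip is inferred and reports from different labs conflict, so anyone using discs should test this against their own curve of counts versus washes.

Here the cells are filmed inside a living pupa. Nothing is removed between wounding and counting, so a = b = 1 in both genotypes, and N = L + T. There is no retention step to tune. Each animal also supplies its own baseline, which gives the usual measure of net recruitment:

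R(t) = N(t) − N(before wounding).

The standard analysis follows directly.

1. Choose one radius, imaging depth and endpoint for all movies, and hide the genotype labels.
2. Verify that pupal ages and wound sizes are comparable.
3. Count the nuclei in that region before wounding and at each later time.
4. Subtract each pupa's baseline to obtain R(t), and plot the individual curves.
5. Compare R at the chosen endpoint with Welch's t-test, using one value per pupa, and report the difference with a confidence interval.
6. Compare hemocyte numbers across the wing before injury, since a smaller supply could also lower R.

If supplies are similar and R is reliably lower in the knockdowns, she can conclude that the knockdown reduces net recruitment to the wound.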